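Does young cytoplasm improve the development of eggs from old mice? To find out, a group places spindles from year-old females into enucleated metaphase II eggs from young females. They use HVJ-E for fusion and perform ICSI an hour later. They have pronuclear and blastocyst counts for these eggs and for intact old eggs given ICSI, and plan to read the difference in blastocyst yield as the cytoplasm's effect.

Normal blastocyst yield equals the normal fertilization fraction times the fraction of those zygotes that develop. Transfer, even with HVJ-E, can restart meiosis during the spermless hour, lowering the first factor only in reconstructed eggs and masking any rescue. Sperm should therefore arrive before the disturbance. Inject intact recipients, immediately give 2.5 µM cytochalasin B for 5–10 minutes, swap spindles, fuse quickly, and wash. Fertilization may then nearly match ICSI alone. Because laboratories have had mixed success, check both sequences against ICSI-only controls at equal times after hCG before judging the cytoplasm.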